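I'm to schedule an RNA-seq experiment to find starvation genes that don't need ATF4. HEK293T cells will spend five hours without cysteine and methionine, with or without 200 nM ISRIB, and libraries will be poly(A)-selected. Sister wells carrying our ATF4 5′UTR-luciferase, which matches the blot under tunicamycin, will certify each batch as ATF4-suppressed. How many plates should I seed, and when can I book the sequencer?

Before counting plates, I should see what that certificate rests on. It's an indirect readout, checked under one treatment and used under another. Such a readout captures only some of the steps that set the real quantity, and a new treatment can shift the weight onto steps that it misses.

Here luciferase speaks for ATF4 protein, and starvation is the new treatment. It induces the reporter weakly, probably leaving too little range to show a remnant, and the construct ignores ATF4's own transcription and turnover. The explanation isn't settled, but the direction is known: the block looks better than it is. Genes kept on by leftover ATF4 would land on my list of genes that don't need it, however many replicates I sequenced.

So a pilot comes before the booking, because in this medium ISRIB can flatten the reporter while only partly lowering the protein. I'll seed six conditions per replicate: fed, starved and tunicamycin-treated, each with and without ISRIB. I'll collect luciferase and blot samples together at five hours and look at fold induction before normalizing. For each readout I'll calculate (S − I)/(S − U), where S is stressed, I is stressed plus ISRIB, and U is unstressed. The main run gets an extra plate per condition for protein, and that blot will decide whether any batch is called ATF4-suppressed.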